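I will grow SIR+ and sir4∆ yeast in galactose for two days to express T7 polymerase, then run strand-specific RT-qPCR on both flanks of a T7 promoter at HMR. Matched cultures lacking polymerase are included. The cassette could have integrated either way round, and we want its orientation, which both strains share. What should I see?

Native transcripts might confuse the assignment, but the polymerase-free cultures will identify them. I also notice a late, single sample, like the endpoint of a simulated digestion that hides an early plunge in dissolved drug.

Lateness matters when the answer depends on a magnitude that changes during the wait. Repression of T7 polymerase is such a magnitude, about 200-fold at two hours but about 2.5-fold in galactose-grown cells, which is why measuring it takes raffinose pre-growth and early samples.

My SIR+ cultures will very likely leak too, but leaking cannot turn a promoter around. It only gives me more RNA to read. I expect polymerase-dependent transcripts running away from the promoter in the same direction in both strains. I will keep the two-day cultures and assign the orientation from that strand.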